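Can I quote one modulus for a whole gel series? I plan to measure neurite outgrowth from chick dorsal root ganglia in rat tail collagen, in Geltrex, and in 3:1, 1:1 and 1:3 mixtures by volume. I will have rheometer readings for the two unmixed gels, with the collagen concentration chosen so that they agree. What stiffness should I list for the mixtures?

Best answer: A rheometer reading comes from the network that forms in that particular sample. Each of your mixtures has less collagen and less extract than the respective stocks, so it needs its own reading.

Dilute oligomeric collagen, combined with equally stiff Matrigel, gives gels softer than the collagen alone at 50% and 75% Matrigel. Whether rat tail collagen and Geltrex do likewise is not established, so check yours.

First choose the largest stiffness difference your outgrowth comparison can tolerate. With a single Geltrex lot, measure the storage modulus, G′, of both pure gels and all three mixtures, beginning with 1:1. Let each set on the rheometer for 30 minutes at your culture gelling temperature, then read at 1 Hz and 1% strain, in triplicate. A non-significant difference does not demonstrate agreement.

For a mixture that is too soft, try a stronger collagen stock to keep final collagen constant, and measure again, since this may not suffice. List each gel's own modulus, and report stiffness as a confound wherever your tolerance is exceeded.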